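Two microlitres is reportedly all the Qiagen EZ1 DNA eluate that a rapid Nanopore library reaction tolerates. Adding more to reach the recommended DNA mass can worsen the sequencing library. The elution buffer is blamed, possibly its sodium azide, although the evidence is thin.

DNA extracted from cat faeces can bring along substances that delay PCR, so that infected animals test negative for intestinal parasites. Washing the faeces with chloroform and methanol before extraction lessens the inhibition without evident loss of positives.

Whether it comes from a kit or from the specimen, material that shares a tube with the target can obstruct the reaction meant to reveal it.

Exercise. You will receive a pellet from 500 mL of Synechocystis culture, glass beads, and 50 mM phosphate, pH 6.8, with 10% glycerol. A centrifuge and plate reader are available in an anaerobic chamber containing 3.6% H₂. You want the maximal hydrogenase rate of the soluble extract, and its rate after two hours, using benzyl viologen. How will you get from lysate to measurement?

Solution. A soluble extract contains much besides its target, and any of it may impede detection. Hydrogenase takes the place of the DNA, dye reduction replaces library preparation or PCR, and the interfering material is probably small inhibitors or residual oxygen. Used directly, the extract would give too low a maximum and almost no late rate, since it stops after roughly half an hour.

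The chamber alone cannot be trusted to sustain activity. Desalt there, and then add a thiol, a requirement that neither DNA example predicts.

Equilibrate a 5 mL desalting column with 25 mL of anoxic buffer. Apply 0.5 mL of cleared lysate and collect the protein in about 2.5 mL. Measure it and dilute to 0.5 mg/mL, including fresh reduced glutathione at 2.5 mM. Add one volume to ten of H₂-equilibrated buffer at 30°C, giving 1 mM benzyl viologen, and follow 545 nm for 200 minutes.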